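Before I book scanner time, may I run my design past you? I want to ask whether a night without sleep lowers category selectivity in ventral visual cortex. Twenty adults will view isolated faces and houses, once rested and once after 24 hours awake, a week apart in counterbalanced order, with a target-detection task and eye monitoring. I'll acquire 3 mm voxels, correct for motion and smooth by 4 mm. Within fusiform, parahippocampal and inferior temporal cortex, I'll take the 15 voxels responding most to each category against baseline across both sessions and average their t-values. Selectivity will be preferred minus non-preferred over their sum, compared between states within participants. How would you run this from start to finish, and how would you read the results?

I first wonder whether 15 voxels is too arbitrary. The cutoff affects absolute selectivity, but the same voxels serve both states, so a false difference would require sleep loss to affect peaks and surroundings quite differently. I doubt that, and can check with 10 and 30. Pooled selection slightly inflates preferred responses but treats the sessions evenly.

Next I consider what each step also does. Smoothing and motion correction blend neighbouring voxels, but modestly and similarly in both states. Lying in the scanner encourages microsleeps, which your task and eye monitoring should expose. Sleepiness also shrinks t-values, but common scaling cancels: 6 versus 2 and 3 versus 1 both give 0.5. Only additive shifts or near-zero sums would mislead, and strongly responsive voxels limit that danger.

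I would run it as planned, matching scan time and caffeine restrictions and verifying prior sleep and overnight wakefulness. I would align sessions, model motion and eye closures, fix the voxels, and compare paired indices for faces and houses, reporting both component responses. A lower index with comparable eyes-open viewing supports reduced selectivity. Weaker responses with an unchanged index and a tight confidence interval indicate reduced responsiveness with preserved selectivity.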